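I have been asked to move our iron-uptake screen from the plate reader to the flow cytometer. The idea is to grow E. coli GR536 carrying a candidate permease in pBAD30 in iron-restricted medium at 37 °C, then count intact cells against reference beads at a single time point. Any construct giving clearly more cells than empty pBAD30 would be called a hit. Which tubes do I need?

A single count cannot separate more growth from less lysis. GR536 carries a prophage, empty pBAD30 promotes its host's lysis, and an irrelevant insert can ease that loss. A useless gene could therefore score as a hit, whichever instrument does the counting.

I need tubes of plasmid-free GR536 and of GR536 with an unrelated insert in pBAD30. I will start these and the candidate at equal densities, without antibiotic, in both restricted and replete medium. I will call a hit only when the candidate exceeds both controls specifically under iron restriction.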